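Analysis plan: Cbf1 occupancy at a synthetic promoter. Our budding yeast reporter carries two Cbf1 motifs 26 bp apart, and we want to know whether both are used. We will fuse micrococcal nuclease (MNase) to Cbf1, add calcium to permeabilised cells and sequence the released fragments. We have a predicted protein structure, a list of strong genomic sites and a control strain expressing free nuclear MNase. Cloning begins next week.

Cuts mark where the nuclease can reach from the tagged terminus, which may lie far from the motif. A shorter linker may therefore change nothing or abolish cutting, so we will not rely on one for resolution.

**Construct.** We will keep the established linker of about 33 residues, including triple FLAG and cloning residues, before MNase residues 83–231. If the pattern is unsuitable, we will tag the other terminus. Evidence on linkers covers few factors, so any short version will run alongside the long one.

**Checkpoint.** Before deriving mutants, we will require calcium-dependent cutting. An abundant factor should smear genomic DNA by about 2.5 minutes, when free MNase barely does.

**Timing.** We will sample at 10–60 seconds and select the best signal over background at known sites.

**Signal.** We will multiply per-base fragment-end counts by genome size divided by mapped fragments, then subtract equally normalised free MNase counts.

**Interpretation.** Averaging strong, isolated, aligned motifs will define the single-site profile. We will call both reporter motifs occupied only if mutating each removes its expected cuts.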